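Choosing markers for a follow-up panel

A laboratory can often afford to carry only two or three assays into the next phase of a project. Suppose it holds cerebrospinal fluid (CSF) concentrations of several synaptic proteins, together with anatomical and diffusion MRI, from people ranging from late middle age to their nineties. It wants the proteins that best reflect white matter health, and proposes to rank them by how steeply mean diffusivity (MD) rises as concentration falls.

Such an age range brings very different ventricle sizes, so the ranking may reward whichever protein follows ventricle size most closely. Extra fluid may lower concentrations, while CSF mixed into white matter voxels raises MD. The resulting negative slope can persist after both fractional anisotropy thresholding and correction for white matter volume.

Before ranking, segment the ventricles and intracranial space. Regress total ventricular volume on intracranial volume and call the standardized residual V. For each candidate and region, fit MD ~ protein + age + sex + other covariates, then refit with V in the same people. One candidate cannot stand in for the rest, because their sensitivity may differ.

Tabulate both slopes, their confidence intervals and the fraction lost, 1 − (slope with V / slope without V). Repeat without cognitively impaired participants.

Candidates whose slopes hold have support independent of ventricle size. Those whose slopes shrink substantially cannot be distinguished from markers of enlargement, although they may still reflect real degeneration. Evidence on which proteins are affected is thin, so base the shortlist on your own refits.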